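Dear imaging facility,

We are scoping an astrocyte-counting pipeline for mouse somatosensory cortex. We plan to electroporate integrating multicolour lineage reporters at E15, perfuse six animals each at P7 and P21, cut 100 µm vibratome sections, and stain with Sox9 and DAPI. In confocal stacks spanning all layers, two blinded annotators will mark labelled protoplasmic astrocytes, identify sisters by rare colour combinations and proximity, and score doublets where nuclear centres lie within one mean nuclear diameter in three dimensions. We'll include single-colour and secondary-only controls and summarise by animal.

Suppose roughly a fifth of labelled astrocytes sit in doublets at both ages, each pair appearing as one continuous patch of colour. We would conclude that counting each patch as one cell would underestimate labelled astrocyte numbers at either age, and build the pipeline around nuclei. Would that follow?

Your conclusion depends on each doublet really containing two labelled astrocytes, so I would start with ways that one cell could be counted twice. Optical blur along the depth axis or an indented nucleus could suggest two centres. However, nuclei are several micrometres across, and confocal stacks with both Sox9 and DAPI should usually resolve two separate bodies. Such errors are unlikely to account for a fifth of labelled cells.

A binucleate astrocyte is harder to exclude, because continuous colour reveals no membrane between the nuclei and staining controls would look normal. Cells caught in division could contribute at P7, but proliferation has largely subsided by P21. Persistent binucleation on this scale would be surprising in healthy cortex. Adjacent daughters are the much simpler explanation, since cortical astrocytes multiply locally and inherit the same integrated colours, making their shared boundary invisible.

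An unlabelled neighbour could also have its nucleus enclosed by a labelled territory. Sox9 excludes most neurons and microglia, and an unlabelled astrocyte would lack the reporter-filled cell body that your annotators are marking. Unrelated cells might share a colour by chance, but that would affect only their description as sisters. They would still be two cells in one patch.

Sectioning will separate some pairs, and your strict distance rule will miss more widely spaced cells with merged territories. Both tend to understate the problem. If a fifth of cells are paired, 100 cells form 90 patches, so doublets alone cause an undercount of roughly 10 per cent. Similar fractions at both ages could leave the relative comparison intact while both absolute counts remain low.

Yes, your conclusion would follow, and I would build the pipeline around nuclei as planned. I am fairly confident that the risk of overcounting from nuclei is much smaller than the risk of undercounting from patches, for the labelled astrocytes at both of the ages you are studying.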